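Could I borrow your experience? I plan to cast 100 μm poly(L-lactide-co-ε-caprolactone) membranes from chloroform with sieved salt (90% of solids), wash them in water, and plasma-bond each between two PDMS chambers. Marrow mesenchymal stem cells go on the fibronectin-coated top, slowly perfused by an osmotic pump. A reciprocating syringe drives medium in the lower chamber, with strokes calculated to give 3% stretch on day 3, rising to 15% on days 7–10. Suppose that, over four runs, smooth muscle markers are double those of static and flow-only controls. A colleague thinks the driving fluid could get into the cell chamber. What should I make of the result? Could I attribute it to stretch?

Converting syringe stroke into stretch assumes that the membrane retains the displaced liquid. Salt at 90% by weight leaves roughly 80–85% porosity, enough for interconnected pores across a 100 μm sheet. Once wetted, it behaves as a filter. Fibronectin will not seal it, mesenchymal cells form no tight barrier, and any casting skin is unlikely to remain flawless. Even a perfect plasma bond seals only the edges.

Leakage would be negligible only if it were small relative to each stroke. As a rough estimate, a modest permeability of 10⁻¹³ m² and a pressure of 1 kPa would pass 100 μl per second through each square centimetre. That could consume much of a small chamber's stroke and would dwarf osmotic perfusion.

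The colleague is therefore probably right. Medium will pump back and forth past the cells, adding shear and nutrient exchange while producing less stretch than calculated. Neither control reproduces these effects, which can themselves alter smooth muscle markers.

The doubling would show an effect of syringe actuation, but could not be attributed to stretch. Check dye passage and measure strain with surface beads during pumping. Then seal the underside with a thin, nonporous elastic layer, recalibrate the strain and repeat with identically backed controls.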